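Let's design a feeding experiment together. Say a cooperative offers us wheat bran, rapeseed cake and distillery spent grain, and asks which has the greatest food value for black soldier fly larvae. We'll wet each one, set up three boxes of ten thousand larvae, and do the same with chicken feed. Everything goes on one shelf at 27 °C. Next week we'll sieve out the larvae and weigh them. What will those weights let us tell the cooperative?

Less than you might think, because sharing a shelf doesn't mean sharing a temperature. Grain and rapeseed get hot early. Bran heats too, and chicken feed warms late. Around the third day, you can find cores over twenty degrees apart. Come with your thermometer on the seventh and they may look much the same.

So come every day, starting at setup. Measure the middle, the edge and the room. Weigh some larvae, see where they're gathering, and plot weight alongside temperature. Are the diets further apart in temperature than boxes of the same diet? If not, compare growth as you normally would.

Now suppose the grain runs hottest and gives the smallest larvae. Did heat stunt them? Perhaps, but that isn't settled. Fibre could be holding heat in and also be hard to digest, and you'd see the same picture. Remember that larvae do fairly well on hot rapeseed cake.

Where the curves split, then, we tell the cooperative how larvae performed on each feed under the conditions that feed created, and we hold back the nutritional ranking.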